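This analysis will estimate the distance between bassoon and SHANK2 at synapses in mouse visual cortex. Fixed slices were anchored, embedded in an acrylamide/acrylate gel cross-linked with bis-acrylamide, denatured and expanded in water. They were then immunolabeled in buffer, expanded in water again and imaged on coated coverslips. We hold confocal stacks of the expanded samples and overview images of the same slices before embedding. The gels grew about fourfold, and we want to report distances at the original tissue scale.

A polymerized bis-acrylamide gel retains unreacted vinyl groups. These matter when another gel is cast inside an uncleaved one, because the networks can bond and may swell less or unevenly. Such workflows call for consuming the groups between castings with ammonium persulfate and TEMED in monomer-free water. Our samples were cast only once, and their second expansion merely reswelled the same network, so no treatment is needed. We will register the images from before and after expansion, check distortion, and divide each synaptic distance by that slice's measured expansion factor.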